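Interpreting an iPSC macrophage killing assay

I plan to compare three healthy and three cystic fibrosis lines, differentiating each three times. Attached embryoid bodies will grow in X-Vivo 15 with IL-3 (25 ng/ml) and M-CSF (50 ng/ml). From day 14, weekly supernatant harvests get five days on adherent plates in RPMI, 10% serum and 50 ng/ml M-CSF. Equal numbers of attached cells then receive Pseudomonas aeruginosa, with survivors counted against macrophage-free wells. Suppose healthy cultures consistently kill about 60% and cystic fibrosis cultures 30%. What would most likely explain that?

Killing assays of this kind were developed with primary phagocytes, such as macrophages grown from blood monocytes. They assume that nearly every counted cell is a macrophage, that the populations are similarly mature, and that the cells stay attached. The question is whether iPSC-derived cultures share those properties.

Composition is the natural concern, since residual stem cells, progenitors or other leukocytes would count as cells while killing differently. To halve killing by simple dilution, however, the cystic fibrosis cultures would need roughly half the macrophage content of the healthy ones, across three lines and repeated differentiations. The protocol makes that unlikely. IL-3 and M-CSF drive release of predominantly monocyte-like cells, harvesting the supernatant leaves most other tissue behind, and five days of adherence in serum and M-CSF favours macrophages while offering little support to pluripotent cells or granulocytes. Purity of roughly 90% or more is a reasonable expectation, and equalising attached cells removes differences in yield. Routine CD45, CD14 and CD163 staining would document this.

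Maturity and donor background also deserve thought. These macrophages resemble embryonically derived tissue macrophages more than blood-derived ones, and they can drift with harvest age. Both genotypes share that origin and schedule, so it should mainly affect absolute killing. An unusual donor could shift one line substantially, but is a less likely explanation for a twofold gap that consistently follows genotype.

The likeliest explanation is therefore a macrophage-intrinsic defect in controlling Pseudomonas caused by loss of CFTR function. Because these cells have never encountered a diseased airway, the defect would not require conditioning by chronic infection. Survivor counts measure net clearance, so they cannot distinguish reduced uptake from weaker killing after ingestion. An early uptake measurement would help separate those, and rescue in a CFTR-corrected line would confirm the genetic attribution.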